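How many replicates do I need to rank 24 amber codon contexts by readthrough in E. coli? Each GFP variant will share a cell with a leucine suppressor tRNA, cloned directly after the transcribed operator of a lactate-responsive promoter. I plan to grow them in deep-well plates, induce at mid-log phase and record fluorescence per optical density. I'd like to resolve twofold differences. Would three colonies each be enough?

Best answer: That depends on having a signal, and your whole screen relies on a small functional RNA made with foreign sequence in front. Designs like that quietly hand the cell a trimming job, and competence with its usual substrates doesn't mean it can do this one.

In your case the foreign piece is the operator, and the trimming is left to RNase P. For this promoter and suppressor, that isn't enough, though the reason hasn't been worked out. Expect all 24 variants to sit near background, induced or not. You would be ranking noise and basal readthrough, however many colonies you picked.

Rebuild first. Add a hammerhead ribozyme behind the operator and join the mature tRNA to it seamlessly, with the ribozyme's 5′ arm matching up with the tRNA's first several bases by complementary pairing. Cleavage exactly at the start of the tRNA gives you a working suppressor again. A native leader might also do so, but that is only an idea so far.

Then pilot one context with three colonies, plus and minus lactate, including the original cassette and a constitutive suppressor. Once the ribozyme version is clearly above background, use its colony-to-colony scatter to set your replicate number.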